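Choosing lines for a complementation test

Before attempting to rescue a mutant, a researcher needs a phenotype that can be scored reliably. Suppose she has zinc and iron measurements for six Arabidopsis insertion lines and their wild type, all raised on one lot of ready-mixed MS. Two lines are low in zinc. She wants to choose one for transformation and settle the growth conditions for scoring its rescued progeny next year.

The usual choice is the lowest line, but its rank may depend on the powder. Premixes can carry nonstandard citrate, around 50 µM, which can decrease seedling iron and alter zinc unequally across genotypes, even within one lot.

First regrow the candidates and wild type on MS built from separate salts, with 0, 50 and 100 µM citrate at equal pH. Compare mutant-to-wild-type ratios at identical ages, since the effect is too little studied to predict. Choose a reproducible deficit. If it requires citrate, call it conditional and score rescue at that defined concentration.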